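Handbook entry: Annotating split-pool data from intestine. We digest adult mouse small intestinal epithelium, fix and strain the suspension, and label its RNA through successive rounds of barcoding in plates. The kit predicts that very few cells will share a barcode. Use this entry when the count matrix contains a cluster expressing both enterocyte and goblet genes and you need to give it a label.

The usual approach trusts the kit's collision rate, which misses attached neighbors traveling through every well together. In epithelia, estimated doublet rates can approach 30%.

1. Compare UMI and gene counts with both parents, because pairs carry more RNA.
2. Look for exclusive markers, because pairs have none.
3. Run DoubletFinder per sample at 20%, allowing for attachment.
4. Average the parents' mean normalized profiles to imitate a pair.
5. Exclude the cluster as putative doublets only given higher counts, no exclusive markers, concentrated calls, and correlation with that average of at least 0.99, beating either parent.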